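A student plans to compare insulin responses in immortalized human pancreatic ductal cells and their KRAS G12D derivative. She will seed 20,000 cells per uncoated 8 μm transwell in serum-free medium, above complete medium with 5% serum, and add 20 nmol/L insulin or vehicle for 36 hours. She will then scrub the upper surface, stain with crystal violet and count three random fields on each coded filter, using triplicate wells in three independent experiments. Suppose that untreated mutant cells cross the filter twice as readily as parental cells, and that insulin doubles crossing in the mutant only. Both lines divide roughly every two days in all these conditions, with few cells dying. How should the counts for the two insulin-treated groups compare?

Because the cells spend 36 hours in the insert, the final count reflects division as well as crossing. With a two-day doubling time, numbers rise roughly 1.7-fold, and some stained cells will be daughters born underneath. That would distort the comparison if one group grew faster, but you have similar division and little death throughout, so the factor cancels. Even a spurious twofold difference would require an extra doubling during the assay.

The other question is whether something runs out or levels off. Assuming a standard 0.33 cm² insert, 20,000 cells is roughly 600 per mm², against something like 1,000 pores per mm². A fourfold difference could not fit if a quarter or more of the parental cells crossed, and depletion or crowding would compress it somewhat earlier. Epithelial ductal cells generally cross modestly, however. If, for illustration, 3% of parental cells cross, the insulin-treated mutant reaches about 12%, leaving plenty of cells above and countable space below. The serum gradient will also weaken over hours to a day, but it does so in every well, and your assumed differences already describe crossing under these conditions.

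You should therefore expect about four times as many cells per field for the insulin-treated mutant as for the insulin-treated parental line. Relative to untreated parental cells, the counts should be about 1 for parental with insulin, 2 for untreated mutant and 4 for mutant with insulin. Half of that gap on a log scale is the baseline difference, and the other half is the mutant's insulin response.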